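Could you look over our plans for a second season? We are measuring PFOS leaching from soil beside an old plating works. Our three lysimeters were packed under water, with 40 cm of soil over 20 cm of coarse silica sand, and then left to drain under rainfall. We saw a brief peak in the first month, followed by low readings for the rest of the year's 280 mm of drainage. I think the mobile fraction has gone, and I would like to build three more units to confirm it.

Please hold off on copying the design, because the main breakthrough may not have arrived. Drained sand holds PFOS at air-water interfaces, and each centimetre can cost roughly 65 mm of drainage. Your bed could need 1,300 mm, or between four and five years. The early peak may just be a small amount that escaped after saturated packing.

First, refine that estimate. Use the sand's retention curve, your flow rate and the outlet condition to find its water content θ. Treat any capillary fringe separately, since nearly saturated sand retains much less.

Next, obtain the interfacial area per volume from A = (ρg/γ)∫h dθ, integrating suction head h from θ to saturation. Water density times gravity over surface tension, ρg/γ, is about 13.6 cm⁻². Expect A of around 43 cm⁻¹ in well-drained coarse sand.

Then calculate the breakthrough drainage D = L(θ + KA), where L is thickness. Start with a partition coefficient K of 0.15 cm, provided concentrations are below about 1 mg/L, and also try 0.03 and 0.6 cm. These inputs are poorly established, so the answer could be out severalfold.

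For new units running one year, aim for D below about 28 mm, a tenth of your drainage. I would leave out the sand, lay fine stainless mesh on a perforated plate, and pack the soil unsaturated. If you must have a bed, use as little coarse gravel as possible. The mesh option is reasoned but untested, so run PFOS and a conservative tracer through a spare base at field flow rates. Flushing it would give false reassurance.

Finally, dismantle one existing unit and extract its sand together with the pore water. Put that mass alongside the soil and leachate masses. Substantial PFOS in the sand would show release that your bottles missed. Keep the other two running longer, model their beds explicitly, and extract those at the end too.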